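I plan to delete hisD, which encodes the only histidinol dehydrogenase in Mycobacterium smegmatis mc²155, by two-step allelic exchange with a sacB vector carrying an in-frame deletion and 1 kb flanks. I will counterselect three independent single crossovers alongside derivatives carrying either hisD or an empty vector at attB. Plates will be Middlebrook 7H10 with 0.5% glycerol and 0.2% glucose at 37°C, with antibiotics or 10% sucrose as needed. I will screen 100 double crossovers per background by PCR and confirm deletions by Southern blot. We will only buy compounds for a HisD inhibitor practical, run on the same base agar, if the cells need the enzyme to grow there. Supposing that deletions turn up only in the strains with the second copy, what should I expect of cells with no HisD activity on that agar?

HisD carries out the last steps of histidine synthesis, oxidising histidinol to histidine, and you have no second enzyme to do that job. A cell without it has to get histidine from outside, so what matters is what your agar supplies. The 7H10 base provides glutamate and ammonium as nitrogen sources, and you are adding only glycerol and glucose. There is no peptone, casein digest or even albumin from which to scavenge histidine, and traces in the agar are very unlikely to support a colony.

Now, a missing mutant can also mean that the exchange failed. But if the same flanks give deletions when hisD sits at attB, the construct evidently can resolve the right way. The empty vector shows that integration at attB is not itself responsible. An effect on the downstream his genes is unlikely with an in-frame deletion, and supplying hisD alone would not rescue it. Sucrose-resistant colonies that have merely inactivated sacB will not be mistaken for deletions after your PCR and Southern blot.

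Could you just be unlucky? Recombination can favour the wild-type outcome, but even if only one resolution in ten gave the deletion, the chance of missing it in 100 independent colonies would be about three in 100,000. Your complemented strain shows you the actual bias, and three separate single crossovers protect you against one odd parent.

The counterselection plates do contain 10% sucrose, which the practical will lack, so in principle you could be losing a mutant that is only sensitive to sucrose. Here, though, taking the sucrose away provides neither histidine nor another way to make it. The mutant might well grow if you added histidine, but your practical uses the same unsupplemented base, so that does not affect the purchase.

So I would expect cells with no HisD activity to be histidine auxotrophs that fail to form colonies on that agar, perhaps after a few divisions on what they carry over. I am very confident of that. Whether a particular compound gets in and inhibits the enzyme well enough is what the practical will show. Go ahead as planned, and if deletions appear only with the second copy, buy the compounds.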